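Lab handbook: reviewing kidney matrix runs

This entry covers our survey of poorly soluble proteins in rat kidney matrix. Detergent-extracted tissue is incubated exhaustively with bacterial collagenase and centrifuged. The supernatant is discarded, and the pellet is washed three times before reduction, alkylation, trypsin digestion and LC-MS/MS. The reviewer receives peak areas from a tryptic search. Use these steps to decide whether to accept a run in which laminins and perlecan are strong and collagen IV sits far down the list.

A hasty report would call this kidney matrix poor in collagen IV, when collagenase simply removed it. That explanation is unsafe for whole digests, where collagen IV stays prominent, probably through released NC1 domains. Here, those soluble domains leave with the supernatant, so the ordinary explanation holds.

1. Accept weak collagen IV if routine quality checks pass, because depletion is expected.
2. Calculate 100 × protein area / total matrix area, omitting cellular proteins because their carryover varies.
3. Label the results as collagenase-insoluble residue, because they describe only that fraction.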